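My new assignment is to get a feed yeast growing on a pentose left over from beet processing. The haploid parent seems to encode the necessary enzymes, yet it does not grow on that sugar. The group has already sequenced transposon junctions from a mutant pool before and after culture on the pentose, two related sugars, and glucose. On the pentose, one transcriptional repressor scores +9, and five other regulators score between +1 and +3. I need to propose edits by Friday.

These scores compare each singly disrupted mutant with a typical mutant, and on this sugar the typical mutant goes nowhere. The +9 could therefore belong to a yeast that only creeps along. If a second repressor holds back uptake or a later reaction, its score could be small even though I need it gone.

How do I choose among the five? First I'll require a t-score above 4. Next I'll look for strong enrichment on either related sugar with none on glucose. Yeast generally lacks operons, so I'll check for nearby catabolic clusters but lean on the known targets of homologs. I want two regulators covering different steps. Any related sugar the parent uses should help me map those steps, since the dominant mutant may mute other scores on the pentose.

Friday's proposal will request the top deletion, the best-supported partner deletion, and the double, all started together. The double goes ahead even if neither single grows.

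This idea rests on one bacterial repressor pair, so I must test it here. Replicated curves against the parent on all three sugars will decide, and a tie goes to the single.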